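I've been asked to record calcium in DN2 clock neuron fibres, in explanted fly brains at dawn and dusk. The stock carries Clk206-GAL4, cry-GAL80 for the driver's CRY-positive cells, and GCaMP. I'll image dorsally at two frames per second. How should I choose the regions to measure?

The stock's selectivity comes from holding a protein down, and restrained proteins often keep enough activity to matter. Fibroblasts whose p53 is inhibited by large T still induce its targets after severe, sustained DNA damage, probably because some escapes. If GAL4 does likewise, I could report other neurons' calcium as DN2 activity.

GAL80 can miss entire groups that express its namesake gene. Here s-LNvs and DN1as remain labelled with anatomical reporters, so I should suspect them with GCaMP. Every parental type stays on my list until seen dark. I'll stain each recorded brain for GFP, PER and PDF, identify the somata, and exclude the known s-LNv and DN1a arbors. I'll measure only separable DN2 stretches, such as the midline-crossing branch, and confirm with a narrower driver.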